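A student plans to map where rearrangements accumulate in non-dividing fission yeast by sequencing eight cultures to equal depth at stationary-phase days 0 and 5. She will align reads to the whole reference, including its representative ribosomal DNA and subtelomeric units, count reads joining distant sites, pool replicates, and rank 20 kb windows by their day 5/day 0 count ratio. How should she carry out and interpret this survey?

If this survey produced a false hotspot despite equal depth and agreeing replicates, the cause would have to be something that changes with age in particular windows. Collapsing many ribosomal or subtelomeric copies onto one reference unit inflates counts, but a constant inflation cancels in the day 5/day 0 ratio. A gain in copies would not cancel. However, a spurious threefold enrichment would require roughly a tripling of the repeat's share of the DNA across the population. That is unlikely in five days with little replication, and unequal exchange mostly redistributes copies. Ordinary read coverage will also show any such change directly.

A less visible step is library preparation. Some cells will have died by day 5, and their fragmented DNA can form chimeras during end repair, ligation or amplification, which the healthy day 0 samples cannot reveal. This could appreciably raise the total junction count. To reorder the ranking, though, it would have to concentrate in particular windows, so it threatens a claim about the overall rearrangement rate more than the identification of strong local peaks.

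She can therefore proceed with the planned ranking. She should record viability, prepare both time points identically, remove duplicates and require convincing alignments on both sides of each junction, treating ambiguous repeat matches at the family level. Windows with very few day 0 junctions need a minimum count or shrinkage of the ratio, and coverage should be plotted alongside. Windows standing well above the genome-wide ratio, with distinct junctions from several cultures, are best read as candidate sites of rearrangement accumulation, including those in repeats, where copy gain is an unlikely explanation. The leading candidates can then be confirmed by junction PCR on unprocessed genomic DNA.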